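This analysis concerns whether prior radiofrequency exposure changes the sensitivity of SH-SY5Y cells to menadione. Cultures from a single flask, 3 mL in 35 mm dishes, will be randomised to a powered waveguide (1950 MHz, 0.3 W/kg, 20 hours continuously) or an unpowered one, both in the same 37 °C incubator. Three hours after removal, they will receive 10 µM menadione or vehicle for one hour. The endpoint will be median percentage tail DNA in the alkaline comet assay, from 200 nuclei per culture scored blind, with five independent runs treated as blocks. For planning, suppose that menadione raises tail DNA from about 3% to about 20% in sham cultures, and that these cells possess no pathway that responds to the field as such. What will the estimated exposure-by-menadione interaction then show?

Let's list what separates the two arms. They share a flask, an incubator, a waveguide enclosure and a challenge, so the remaining difference is the power. Even cells that cannot sense the field can sense heat, and a mild heat stress could alter their response to menadione. That would not cancel in the interaction, because it could change induced damage while leaving the vehicle baseline alone.

So we size it. Three grams of medium at 0.3 W/kg absorb about 0.9 mW. With perfect insulation, that would add roughly 5 °C over 20 hours, which would matter. But a dish has around 25 cm² of surface and loses roughly 10 W per square metre per degree, or about 25 mW per degree in total. The temperature therefore levels off about 0.04 °C above its surroundings, with a time constant near ten minutes. Even if the enclosure made heat loss several times worse, we would reach only 0.1–0.2 °C. Heat preconditioning generally needs a rise of degrees, and any temperature difference will be gone long before the challenge three hours later.

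Could that slight warmth increase evaporation and concentrate the medium? In a lidded dish in a humidified incubator, the extra loss should be tiny, far short of the several percent we would need before worrying about osmotic stress. We should also ask whether the assay could hide a difference, but 20% tail DNA is comfortably within its range, with room to move either way.

We therefore expect both arms to rise from about 3% to about 20% tail DNA. The interaction, which is the difference between those two 17-point increases, should be near zero, with a confidence interval that will usually include zero. We should see a clear menadione effect and no change in sensitivity from prior exposure.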